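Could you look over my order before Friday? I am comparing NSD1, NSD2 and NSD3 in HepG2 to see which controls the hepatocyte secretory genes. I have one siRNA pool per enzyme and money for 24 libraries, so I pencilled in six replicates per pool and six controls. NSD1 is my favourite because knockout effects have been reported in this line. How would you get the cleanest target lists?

Most people would begin by optimising transfection for all three pools. That cannot help if a target is missing, and NSD1 mRNA is barely present in HepG2, at a hundredth of TBP or less. Your favourite arm would probably deliver six replicates of off-target effects and noise. Whether the reported phenotypes reflect different stocks, residual protein or artefact is unsettled, so hold the order and test your cells.

1. Find all three genes and TBP in two control RNA-seq datasets. Compute 1,000,000 × gene value ÷ protein-coding total, and distrust targets below about 1.
2. Compare your stock with an expressing line by western blot and RT-qPCR. Examine raw Ct values alongside a control without reverse transcriptase.
3. Keep NSD1 if a band of the right size disappears on knockdown. If it is undetectable, pursue it in another line.
4. If only NSD2 and NSD3 pass, run four replicates of six conditions: control, two independent siRNAs per enzyme, and the double knockdown. Equalise total siRNA.
5. Confirm depletion and blot H3K36me2 against total H3 before submitting.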